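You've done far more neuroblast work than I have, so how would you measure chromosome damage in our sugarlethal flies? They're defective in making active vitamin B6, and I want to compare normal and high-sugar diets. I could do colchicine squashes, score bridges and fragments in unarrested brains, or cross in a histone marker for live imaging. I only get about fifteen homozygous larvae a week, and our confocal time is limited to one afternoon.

I'd use colchicine squashes. Each brain can give dozens of scorable metaphases, you can distinguish chromatid breaks from chromosome breaks and exchanges, and you only need ordinary epifluorescence.

1. Split each week's larvae between diets, with wild type alongside, aiming for six to eight brains per group over two or three batches. Match by stage, because sugar delays development.
2. Dissect third instar brains in 0.7% NaCl and incubate in saline with 10 µM colchicine for one hour at 25°C.
3. Swell them in 0.5% sodium citrate for 7 to 10 minutes. Going longer can separate sister chromatids.
4. Fix for about 20 seconds in fresh methanol, acetic acid and water (11:11:2), then transfer to 45% acetic acid for two minutes.
5. Squash one brain per slide under a siliconized coverslip, freeze in liquid nitrogen, and flick off the coverslip. Dehydrate in cold ethanol, air dry and stain with 0.2 µg/ml DAPI.
6. Score 50 to 100 metaphases per brain blind, recording shattered cells separately. Treat each brain as one replicate, and test whether sugar increases damage more in mutants than in wild type.

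Practice on wild type first, since the squash is where you'll lose material. Check mutant survival on your high-sugar food early too, and reduce the sugar if few reach third instar. If you find damage, rescue with pyridoxal phosphate is the best specificity control, since these flies convert pyridoxine poorly.

If anaphases persist in sugar-fed mutants, stain a brain for tubulin. Spindles can resist colchicine in pyridoxal kinase mutant brains incubated in glucose, though this may not apply to your gene or to dietary sugar. If spindles survive, try 1.7 mM tyrosine in every group's saline, which may improve arrest.

Unarrested brains are better if you suspect missegregation or need a mitotic index, but they yield few anaphases and miss many breaks. If the mutants have too few metaphases, fall back on gamma-H2Av staining, which also detects damage in interphase cells and would be a good use of your confocal afternoon. I'd leave live imaging until you have a specific question about timing or the fate of fragments, as it costs generations of crosses for only a handful of divisions.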